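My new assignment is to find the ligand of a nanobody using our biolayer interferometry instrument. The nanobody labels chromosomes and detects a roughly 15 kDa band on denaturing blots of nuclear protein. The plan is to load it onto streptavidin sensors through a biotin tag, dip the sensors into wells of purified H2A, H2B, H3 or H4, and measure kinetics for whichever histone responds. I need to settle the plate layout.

This layout offers one polypeptide per well, and the only reason to expect that to suffice is the band. That isn't enough. Chromatibody also gives a histone-sized band, but in ELISA it reliably binds H2A–H2B dimers and nucleosomes while ignoring individual histones. I can't say how common such bands are, since the blot evidence amounts to unquantified pictures of that one nanobody. Still, if mine needs a dimer, four flat traces would send me hunting for a modification that isn't involved.

So I'll add assembled H2A–H2B and H3–H4, matching each histone's molar concentration to its solo well. Histones are sticky, so every analyte gets a reference sensor carrying an irrelevant nanobody. I'll also blot the pairs beside the single histones and the original extract.

A specific response to one histone will mean that no partner is required. If only a pair responds, I'll check it by overlay, incubating each blotted subunit with its soluble partner before probing, and by ELISA on subunits and complexes coated at 10 µg/ml. I'll name the complex and collect full kinetics only after those agree.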